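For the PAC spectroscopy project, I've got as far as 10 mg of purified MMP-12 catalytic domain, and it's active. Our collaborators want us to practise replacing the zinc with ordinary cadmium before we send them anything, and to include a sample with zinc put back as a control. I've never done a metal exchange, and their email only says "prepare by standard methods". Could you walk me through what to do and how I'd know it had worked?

I'd remove the zinc by dialysis against 1,10-phenanthroline, then dialyse in cadmium or zinc, keeping calcium present throughout to protect the fold. Pilot this with 1 to 2 mg. MMP-12 has both a catalytic and a structural zinc, so ask your collaborators whether they want one or both replaced.

- Prepare 20 mM HEPES, pH 7.2, with 0.3 M NaCl. Treat it with Chelex, then add 10 mM high-purity calcium chloride. Use metal-free plasticware and work at 4 °C.
- Reserve some untreated protein, and carry another portion through without chelator as a mock control.
- Dialyse the rest, at about 10 to 20 µM, against at least 100 volumes of buffer with 2 to 5 mM phenanthroline, changing it three times over one to two days.
- Remove the chelator with three or four buffer changes and save an apo sample.
- Split the remainder and dialyse overnight against 50 to 100 µM cadmium chloride or 20 to 50 µM zinc chloride. Dialyse away excess metal, spin, and remeasure the protein concentration.

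Assay all samples at equal protein concentration in buffer without added zinc. I'd aim for under 5% of mock activity in the apo sample and at least 70 to 80% with zinc restored. Expect little activity with cadmium, so the real evidence is ICP-MS or ICP-OES, using the final dialysate as a blank. About one cadmium and one zinc per protein suggests single-site exchange, while two cadmiums with little zinc indicates both. Circular dichroism will check the fold.

If the apo sample stays active, strip for longer and look for zinc contamination. If it precipitates, try direct dialysis against cadmium, which avoids the apo state but may leave more zinc. Check the zinc control for autolysis on a gel.

Cadmium is carcinogenic, so buy a solution and collect all dialysates as hazardous waste. Also ask which isotope they use: cadmium-111m has a 49-minute half-life, so they may need apoprotein and a rapid loading and desalting procedure.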